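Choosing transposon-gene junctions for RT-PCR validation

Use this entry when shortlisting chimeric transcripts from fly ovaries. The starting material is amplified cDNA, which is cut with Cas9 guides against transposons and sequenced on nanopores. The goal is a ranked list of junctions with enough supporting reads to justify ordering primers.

1. Block before dephosphorylating, because leftover 3′ hydroxyls apparently collect pore-clogging adapters, starving junctions of reads. Give 2 µg of cDNA two hours at 37 °C in 50 µL of transferase buffer with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂.
2. Inactivate (75 °C, 20 minutes) and bead-purify so later cuts stay ligatable.
3. Dephosphorylate, heat-inactivate and cut. Digest bound Cas9 with thermolabile protease to roughly quadruple yield, and inactivate before tailing and ligation.
4. Confirm that adapter occupancy is negligible before ranking, since this is unvalidated in flies.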